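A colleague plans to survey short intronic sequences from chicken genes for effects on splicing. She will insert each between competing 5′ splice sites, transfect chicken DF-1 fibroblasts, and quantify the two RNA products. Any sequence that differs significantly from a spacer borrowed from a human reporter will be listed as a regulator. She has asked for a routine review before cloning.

Replace the single spacer with six to nine unrelated ones of matching length, screened against exonic regulators and conserved intronic motifs. Compare every candidate with their mean, their scatter and whichever suppresses the proximal site most.

Apparently neutral spacers disagree in human 293T cells, where even a published one can be suppressive and make inert sequences seem enhancing. That may or may not carry over to chicken fibroblasts. The extra spacers will show whether hers disagree, though they aren't proven to yield truer calls. I recommend proceeding once they are added.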